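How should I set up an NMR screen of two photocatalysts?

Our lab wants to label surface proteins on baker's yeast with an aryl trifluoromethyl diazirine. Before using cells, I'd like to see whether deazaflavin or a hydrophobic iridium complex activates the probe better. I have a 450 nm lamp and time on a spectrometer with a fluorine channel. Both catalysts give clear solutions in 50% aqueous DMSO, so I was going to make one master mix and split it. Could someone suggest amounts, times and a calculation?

Best answer: Drop the shared master mix. Light-excited deazaflavin oxidises DMSO to dimethyl sulfone, and that chemistry speeds up its own destruction. A reaction that would finish within minutes in buffer can still be incomplete after a much longer exposure in your mixture. Moving everything to buffer could penalise the poorly soluble iridium instead, so do this:

1. For deazaflavin, take 980 µL of phosphate-buffered saline (PBS), pH 7.4. Add 10 µL of 10 mM diazirine, then 10 µL of 1 mM catalyst, both in DMSO. You now have 100 µM probe, 10 µM catalyst and only 2% DMSO.
2. Make the iridium samples at the same concentrations in 1:1 DMSO/water. Prepare dark controls for each condition.
3. Seal and bubble with argon for 10 minutes, since oxygen quenches the catalyst triplet and forms damaging singlet oxygen.
4. Illuminate for 1, 2, 5 and 15 minutes. Early points reveal differences that full conversion conceals.
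5. Add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire ¹⁹F spectra. Look near −61.4 ppm for this standard, −64.2 ppm for diazirine and −76.6 ppm for the alcohol product.
6. Work out percentage conversion as 100 × (1 − R/R₀). R is the diazirine integral divided by the standard integral, and R₀ is the dark value.

Ideally, swap the solvents too, and trust buffer most for yeast. A water-soluble iridium analogue would allow a fair contest in PBS alone.

Evidence on the size of the DMSO penalty is thin, and no cutoff is known. If a run stalls, compare the catalyst's absorption before and after illumination and look for the sulfone near 3.1 ppm by ¹H NMR.

Finally, label protein in aerated buffer, because equal conversion need not mean equal labelling. Should you move inside cells, also test toxicity, which tends to favour deazaflavin, and 10 mM glutathione, which may roughly halve its conversion.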